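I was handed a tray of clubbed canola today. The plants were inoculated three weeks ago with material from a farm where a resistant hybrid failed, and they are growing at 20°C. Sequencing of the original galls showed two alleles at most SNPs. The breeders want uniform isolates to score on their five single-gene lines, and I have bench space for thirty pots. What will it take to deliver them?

Thirty single-spore pots would probably give me only a few galls. I will instead start each pot with all the spores from one intact root cell, which usually infects. Thousands of spores sounds like another mixture, but the resulting isolate is usually nearly pure, probably because one genotype dominates each cell.

I must wait until week five, when spores are mature but galls have not decayed, and save some tissue for parental DNA. Chopped galls get 90 minutes of gentle shaking in protoplast buffer with 1% cellulase and 0.5% pectolyase, in darkness at room temperature. I will pick sharply outlined, nonleaking cells without internal boundaries and rinse each until no free spores remain. After about 12 minutes of gentle vortexing with small beads in 100 µL of water, each goes onto three six-day-old susceptible seedlings.

Five weeks later, I will sequence parent and isolates to 40× with identical filters, accepting isolates with about 1% or fewer mixed SNP calls. The breeders should get several, since one gall can hold several races.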